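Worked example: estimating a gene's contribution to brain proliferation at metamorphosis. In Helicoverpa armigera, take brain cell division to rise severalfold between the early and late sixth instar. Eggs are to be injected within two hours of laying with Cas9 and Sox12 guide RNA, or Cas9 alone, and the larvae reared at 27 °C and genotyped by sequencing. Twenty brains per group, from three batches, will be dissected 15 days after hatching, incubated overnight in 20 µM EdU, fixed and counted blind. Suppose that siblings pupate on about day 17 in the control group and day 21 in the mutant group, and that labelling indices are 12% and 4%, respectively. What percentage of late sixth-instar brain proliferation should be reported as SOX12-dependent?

EdU marks cells that copy their DNA during the incubation, so the labelling index reflects the developmental stage of the brain at dissection. Because division rises severalfold through the sixth instar, the groups must be at the same stage for their difference to measure a gene's contribution.

On day 15, the controls are about two days from pupation and are in the late sixth instar. The mutants are about six days from pupation, which puts them roughly at the start of that instar, or possibly the end of the fifth, depending on when their delay arises.

The tempting calculation is (12 − 4)/12, or 67%. However, this threefold gap is about what normal early and late sixth-instar brains would show. The mutants might reach 12% when they arrive at the late stage, or they might remain well below it. Blind counting and three batches cannot separate these possibilities, because the stage difference is present throughout.

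No percentage should be reported as SOX12-dependent from these data. They show that mutants pupate about four days late and have lower labelling on day 15.

To obtain the estimate, time each larva from its moult into the sixth instar and dissect both groups at a shared landmark, such as the onset of wandering, ideally with earlier and later stages as well. Then calculate 100 × (1 − mutant index/control index) from the stage-matched brains.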